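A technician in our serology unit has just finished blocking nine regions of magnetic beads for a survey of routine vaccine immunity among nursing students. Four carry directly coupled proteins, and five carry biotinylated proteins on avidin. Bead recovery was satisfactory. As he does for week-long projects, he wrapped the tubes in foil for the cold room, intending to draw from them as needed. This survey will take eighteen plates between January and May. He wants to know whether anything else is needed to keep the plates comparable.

Freeze the batch now at −80°C, in aliquots that will each be thawed once. The cold room is fine for his week-long jobs, but over months the attached proteins can change, and biotinylated antigens on avidin are particularly susceptible. One region may brighten while another dims. Students tested in May could therefore appear to differ from those tested in January, even after each plate had been scaled to a control.

No special freezing medium is required. He can use PBS at pH 7.4 plus 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide, keeping the regions separate. After counting, he should multiply the wells in a run by 500 beads and add a quarter for pipetting. That gives 60,000 beads per region for 96 wells, with a target of at least 30 read per well. He needs eighteen sets, two more for verification and several in reserve. One set stays at 4°C, and everything else goes into the freezer under foil.

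Tomorrow, at 24 hours, he should run one frozen set and the cold-room set against serial dilutions of a serum pool reactive with all nine proteins, in triplicate. An antigen passes if its curves lie together and variation between the two conditions is like that among replicates, generally a CV below 10% (standard deviation divided by mean, times 100). For one that does not pass, he should switch to small, freshly coupled lots.

For each survey plate, he then thaws one aliquot of every region, resuspends them and mixes them. Nothing returns to the freezer, because the effect of a second cycle is unknown. Every plate also gets control serum thawed that day, with linear-range readings charted by antigen. An upward trend deserves investigation just as a downward one does. Any later bead lot must be tested side by side with this one.

May falls within the suggested six months of frozen storage. That figure comes from local practice rather than formal stability testing, so he should let the charts confirm it.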